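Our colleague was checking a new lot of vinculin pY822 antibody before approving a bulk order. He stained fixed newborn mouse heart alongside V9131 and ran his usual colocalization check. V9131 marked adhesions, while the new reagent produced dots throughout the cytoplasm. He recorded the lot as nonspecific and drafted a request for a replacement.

The rejection is premature, because a working antibody should give this pattern. V9131 misses the punctate cytoplasmic pY822 pool in developing mouse heart, so agreement between the channels is an unsuitable acceptance test. He should stain wild-type and Y822F newborn sections together and compare background-subtracted intensity across whole cardiomyocytes outlined with alpha-actinin. Loss of the dots in the mutant would support the purchase. Without that tissue, he can seek weaker evidence from phosphatase sensitivity and a matching pattern with an independent phospho-antibody.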